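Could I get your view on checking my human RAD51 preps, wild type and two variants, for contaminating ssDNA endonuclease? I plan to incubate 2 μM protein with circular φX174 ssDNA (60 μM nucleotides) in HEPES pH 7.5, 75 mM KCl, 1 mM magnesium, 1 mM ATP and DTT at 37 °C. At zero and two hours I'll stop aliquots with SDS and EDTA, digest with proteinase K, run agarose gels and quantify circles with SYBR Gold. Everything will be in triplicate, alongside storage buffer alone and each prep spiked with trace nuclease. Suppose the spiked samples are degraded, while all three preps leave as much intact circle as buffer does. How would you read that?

Circular ssDNA is a sensitive endonuclease substrate because one cut anywhere removes a molecule from the circular population. The question is whether anything in these reactions could hide such cutting.

The most obvious candidate is protection by RAD51 itself. At three nucleotides per monomer, however, 2 μM protein covers about 6 μM of the 60 μM nucleotides, or roughly a tenth. Most of the DNA remains exposed even if the variants differ in affinity. Degradation in each spiked prep confirms that the substrate is accessible and argues against an inhibitor carried over from purification.

Magnesium is another consideration, since 1 mM ATP binds much of the 1 mM supplied, leaving a rough estimate of 0.2 to 0.3 mM free. Some nucleases would work faster with more, and the spike need not share a contaminant's metal requirements. Nevertheless, these are reasonable working conditions for RAD51, the spike shows that they support cleavage, and two hours gives weak activity time to register. This defines the scope of the result without undermining it.

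Bound protein could shift the DNA or trap it in the wells, but SDS and proteinase K remove that problem, while EDTA halts metal-dependent cutting during workup. Singly cut linear molecules can run near circles, but appreciable random cutting would also produce smaller fragments and deplete the band. The zero-time and buffer samples account for breaks already present or caused by incubation. Exonucleases needing a free end would be missed, but they are outside the stated question.

The result can be read with good confidence as showing no detectable ssDNA endonuclease in any of the three preps at this concentration, in this buffer, over two hours. The risk of such contamination affecting comparable RAD51 assays is low, and the check should go ahead as planned.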